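When the place being measured shifts, the difference is easily credited to the thing being studied.

Ships collecting plankton over decades can record cooling along their tracks while the surrounding ocean warms. Their routes probably drift into colder water, so the early and late records describe different stretches of sea.

Similarly, the strength of a DNA replication origin is often read at one point on a peak of newly made DNA. Deleting nearby sequence pulls that point toward the summit, and the shortened origin looks stronger than it is.

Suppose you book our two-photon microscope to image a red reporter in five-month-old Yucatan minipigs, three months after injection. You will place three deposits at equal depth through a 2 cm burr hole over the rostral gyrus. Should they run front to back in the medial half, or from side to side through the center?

Your viewing area, like the route or the assay point, is not anchored to its subject. As it moves, labeled cortex can leave the sample, making expression seem less reliable than it is.

We recommend the medial row. In these animals, skull remodeling covers lateral cortex within 1–3.5 months and leaves medial cortex visible. The evidence is qualitative, with no established safe margin or assurance for central sites. Stay clear of the sagittal sinus and its veins, allow room for our objective, and bring a vessel map. If a deposit is missing, have your surgeon extend the lateral rim before you report failed expression.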